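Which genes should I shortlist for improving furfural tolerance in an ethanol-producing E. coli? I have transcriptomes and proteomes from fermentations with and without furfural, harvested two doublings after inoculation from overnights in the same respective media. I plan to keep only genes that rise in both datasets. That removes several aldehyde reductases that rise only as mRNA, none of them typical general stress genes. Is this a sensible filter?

That filter could discard your best candidates. After two doublings, a quarter of the biomass is inherited. Untreated overnights can accumulate acetaldehyde and induce aldehyde detoxification, while treated overnights clear the furfural and relax. Your control may therefore have started with more reductase, hiding real induction. Neither matched media nor the absence of general stress genes excludes this.

Keep those candidates while you check. Measure their proteins in both inocula separately, then repeat with precultures kept exponential for about eight doublings. If inheritance is responsible, protein ratios should approach mRNA ratios.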